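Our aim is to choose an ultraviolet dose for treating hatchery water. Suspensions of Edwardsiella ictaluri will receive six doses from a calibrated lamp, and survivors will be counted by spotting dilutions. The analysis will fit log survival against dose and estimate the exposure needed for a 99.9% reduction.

Survivors would usually be counted on plain brain-heart infusion (BHI) agar, but there this organism can form patches instead of colonies, and missed survivors could make an inadequate dose look sufficient. To restore isolated colonies, we will add filter-sterilized bovine liver catalase at 100 U/mL to all counting agar after cooling it to 45–50 °C. The curve will use these counts, and this agar will be the reference for any selective medium. The benefit is known from just one strain, so paired plates with and without catalase will precede the work.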